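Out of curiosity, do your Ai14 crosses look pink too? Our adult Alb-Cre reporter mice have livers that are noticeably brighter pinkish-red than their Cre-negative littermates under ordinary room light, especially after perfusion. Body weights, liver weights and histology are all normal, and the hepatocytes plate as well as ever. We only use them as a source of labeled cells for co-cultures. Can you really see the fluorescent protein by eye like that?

Yes, you really can see it, and pink tissue is well known in Ai14 crosses. The CAG promoter makes a great deal of tdTomato, and Alb-Cre switches it on in nearly every hepatocyte. The protein absorbs green light strongly, so at that concentration it acts as a pigment, with some fluorescence adding to the brightness. Perfusion makes it more obvious by removing the blood that masks it.

With normal weights, histology and plating, there's nothing to fix, so carry on using them. For your co-cultures, just bear in mind that cells this bright can bleed into neighboring channels, so start with short exposures and include a tomato-only control.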